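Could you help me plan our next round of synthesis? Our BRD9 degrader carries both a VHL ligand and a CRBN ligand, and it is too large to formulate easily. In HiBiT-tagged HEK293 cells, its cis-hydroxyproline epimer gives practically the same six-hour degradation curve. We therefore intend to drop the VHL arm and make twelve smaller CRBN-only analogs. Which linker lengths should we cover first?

Before choosing linkers, find out whether that arm is dispensable. Inverting the stereocenter removes VHL binding, but it can also raise the amount of compound inside the cell. The epimer may then keep pace by driving CRBN harder, even if VHL does much of the parent's work. Your curves leave the question open.

1. Run the unchanged parent in matched wild-type, VHL-knockout and CRBN-knockout reporter cells. Base the synthesis decision on this experiment. If you lack the lines, pretreat with 20 µM VH298 or pomalidomide, and verify each blockade with a degrader that uses only that ligase.

2. Record time courses, fitting the BRD9 fraction remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)). Plot λ against concentration, omit hook-effect doses, and take the plateau as λmax. If the knockout plateaus add up to the wild-type plateau, the rate left in the CRBN knockout approximates VHL's portion.

3. Include the epimer on the VHL-knockout plate. If it beats the parent there, it has an advantage unrelated to VHL.

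4. Measure CRBN tracer displacement by NanoBRET, and calculate R = IC50(live)/IC50(lysed) for both compounds. Matching lysed values and a smaller epimer R suggest that more epimer is available inside cells. Read before and after six hours, since the gap can grow.

5. Confirm that BRD9 survives the epimer in CRBN knockouts, the N-methyl glutarimide analog in VHL knockouts, and the doubly disabled analog in every line. Measure protein, because inhibition alone can slow growth.

If losing VHL changes neither potency nor rate, your CRBN-only series is reasonable for these cells. If either suffers, expect to have to recover that activity after trimming. Confirm any shift in a second clone. Evidence for the exposure effect is limited and indirect, so let step 4 establish whether it applies to your chemistry.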